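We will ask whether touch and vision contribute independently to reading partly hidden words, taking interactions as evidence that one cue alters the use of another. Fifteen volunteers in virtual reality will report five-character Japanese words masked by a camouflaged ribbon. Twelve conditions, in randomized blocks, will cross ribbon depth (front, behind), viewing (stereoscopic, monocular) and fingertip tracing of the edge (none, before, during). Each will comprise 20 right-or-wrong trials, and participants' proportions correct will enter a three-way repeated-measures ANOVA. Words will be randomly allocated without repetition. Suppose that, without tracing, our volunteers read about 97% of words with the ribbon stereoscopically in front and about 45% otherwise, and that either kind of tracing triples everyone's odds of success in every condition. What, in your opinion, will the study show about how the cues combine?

Let's convert your supposition into the numbers the ANOVA will see. Tripling the odds takes 45% to about 71%, a gain of 26 points, but takes 97% to about 99%, a gain of only two. Touch adds exactly the same amount to the log odds everywhere, which is a natural meaning of independence for right-or-wrong responses. Your ANOVA instead asks whether it adds the same number of percentage points, which is impossible when one condition has only three points left.

That mismatch is large enough to matter. The tracing benefit differs by about 24 points, and with 15 people and 20 trials per cell, binomial noise gives the three-way contrast a standard error of roughly six points. You would therefore probably detect it. Non-normal errors and unequal variances also disturb the p-values, but the scale is the main problem, and more trials would only strengthen the misleading result.

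The physical steps could have side effects too. Tracing might add viewing time or direct attention, a visible fingertip might cover strokes, and monocular viewing removes one eye's input as well as disparity. However, your assumed benefit is identical across timings and viewing conditions, so none of these is needed to explain the pattern. Random allocation without repetition keeps word difficulty and memory from favouring a condition.

I expect the study to show depth-by-tracing, viewing-by-tracing and three-way interactions, apparently saying that touch is used mainly when stereoscopic occlusion is unavailable. That reading would be wrong, because touch has the same effect on the odds throughout. The depth-by-viewing interaction is real and would remain on either scale. Fit the individual trials with a logistic mixed model, including participant and word effects, and define independence on that scale. It should recover a tracing odds ratio near three without tracing interactions. Also make the best condition harder, aiming for roughly 75–80% without tracing, so that enough errors remain to reveal a real interaction.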